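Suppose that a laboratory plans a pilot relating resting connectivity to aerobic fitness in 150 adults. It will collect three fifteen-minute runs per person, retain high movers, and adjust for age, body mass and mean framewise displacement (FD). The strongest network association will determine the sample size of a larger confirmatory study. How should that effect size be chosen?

The calculation will inherit whatever the pilot's adjustment leaves behind, and one covariate here is merely the average of a fluctuating process. Processes with equal averages can have different consequences. If those differences follow the predictor, they enter its estimated effect, and a larger sample reproduces the bias more precisely.

Fitter people might have a different rhythm of head movement at the same mean FD. An inflated estimate would leave the next study too small for the real effect, whereas a suppressed one would waste scans. The direction cannot be predicted.

The pilot must therefore account for motion's other reproducible dimensions: spikiness, spectrum and autocorrelation. Compute distributional, wavelet and Hurst features per run, average within people, standardize, and perform principal component analysis. Test fitness against the features and scores. Regress about five components out of connectivity, and add more until partial least squares with permutations detects no remaining prediction from the features.

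Report the fitness effect with mean FD alone and with the components. Size the next study on the latter, discounted for having selected the strongest association, and specify the same adjustment procedure in its protocol.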